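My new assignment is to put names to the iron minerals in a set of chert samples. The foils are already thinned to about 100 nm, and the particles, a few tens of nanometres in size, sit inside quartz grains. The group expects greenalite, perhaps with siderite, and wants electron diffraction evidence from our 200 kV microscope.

I should destroy the quartz's crystallinity with the beam before collecting anything for indexing. Both expected minerals outlast it. My habit of keeping exposure low would leave their weak reflections among strong host spots and double-diffraction spots, and subtracting the host pattern would remove only the former.

There is no undoing this, so calibration, texture pictures and any valence measurements come first. The selectivity rests on practical experience, so I will also rehearse on an unimportant particle.

For each target, I will save one untreated pattern and then light up everything within the selected area at ordinary intensity. I can tighten the beam gradually, though a fully focused probe risks the greenalite. My signal to stop is a smooth halo near 4 Å where quartz spots used to be, with sharp particle spots still in their original places.

Then I can tilt, treating any fresh quartz that enters. For greenalite I need edge-on plates showing the approximately 23 Å superlattice alongside 7.2 Å planes. For siderite I need 3.59, 2.79, 2.35 and 1.73 Å.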